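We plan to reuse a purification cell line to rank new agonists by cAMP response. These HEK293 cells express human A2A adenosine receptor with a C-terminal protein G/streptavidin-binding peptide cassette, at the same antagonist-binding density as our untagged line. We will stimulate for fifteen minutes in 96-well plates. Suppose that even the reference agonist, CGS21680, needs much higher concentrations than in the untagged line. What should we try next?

Most people would suspect too little receptor, but your matched binding densities dispose of that. I would look at the fact that a molecule fitted with a handle is doing duty for the bare one. Bulk added near a working surface can weaken one interaction while routine quality checks stay normal. In mass spectrometry, phosphorylated peptides carrying chemical labels can slip through enrichment tips that retain unlabelled ones, although their phosphates are untouched and the recovered sample looks pure.

Your equivalent of that reassuring purity is antagonist binding. The pocket is intact, but the cassette sits on the cytoplasmic side, where it probably hinders coupling to Gs. You would underrate your compounds and might discard useful ones.

On A2A, this C-terminal cassette raises the agonist EC50 about 20-fold, however accommodating the long tail looks. Rank the compounds in your untagged line. If you also need purification, move the cassette to the N-terminus, which gives wild-type signalling even though it is short and has no signal peptide. Use the order two protein G domains, TEV site, streptavidin-binding peptide, full-length receptor. Pick about three clones with expression similar to the untagged line, and require a matching EC50 and maximum from full CGS21680 curves before screening in them.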